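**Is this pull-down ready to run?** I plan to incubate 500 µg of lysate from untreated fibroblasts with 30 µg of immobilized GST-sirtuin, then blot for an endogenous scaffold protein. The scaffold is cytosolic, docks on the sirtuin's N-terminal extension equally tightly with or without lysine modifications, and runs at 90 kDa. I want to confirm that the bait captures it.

**Best answer:** Fishing with an enzyme that removes modifications always makes me ask what state the prey is in. If binding needs an acyl group, the cell's own sirtuins can probably erase that handle before harvest, leaving plenty of protein and little capture.

That requires the bait to prefer the modified form, though, and yours grips the scaffold equally well either way. Whatever deacylation goes on in the dish won't cost you binding, so untreated cells are suitable.

Go ahead. Lyse cold, bind overnight at 4°C, wash five times in lysis buffer, and blot the bound material beside the input and the usual GST-only control.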